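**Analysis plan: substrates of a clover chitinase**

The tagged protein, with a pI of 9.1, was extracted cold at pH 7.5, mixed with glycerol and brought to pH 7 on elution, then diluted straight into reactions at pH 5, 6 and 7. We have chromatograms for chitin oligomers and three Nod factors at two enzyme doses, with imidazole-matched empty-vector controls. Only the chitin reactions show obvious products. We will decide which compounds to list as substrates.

A hasty report could wrongly dismiss the blank Nod factor traces as a preparation artefact. That concern applies when a chitinase has been extracted near its isoelectric point, handled routinely and tested only at pH 5, because chitin hydrolysis can persist while Nod factor cleavage is missed. Our enzyme was kept well away from its pI, protected immediately and used fresh across a range that includes neutrality. We will therefore analyse the existing runs without repurifying.

1. We will integrate substrate and product peaks and compare each reaction with its matching empty-vector control.
2. We will estimate the detection limit from standards and baseline noise.
3. We will list a compound as a substrate if an enzyme-dependent product exceeds that limit and mass spectrometry confirms its identity.
4. We will record all other combinations as showing no detectable cleavage, stating the pH, enzyme dose and incubation time.

Any negative conclusion will cover only the three Nod factors examined, since other structures may differ in susceptibility.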